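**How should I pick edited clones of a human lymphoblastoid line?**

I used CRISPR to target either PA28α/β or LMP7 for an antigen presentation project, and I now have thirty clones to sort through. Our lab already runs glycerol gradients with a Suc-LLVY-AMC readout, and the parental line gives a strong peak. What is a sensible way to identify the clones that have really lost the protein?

Most people would start by keeping the clones with the lowest peaks, but that risks throwing away good knockouts. In mouse macrophages, eliminating PA28 can make very little difference to gradient activity. LMP7 gets swapped for standard β5, which cuts the same substrate, and the literature is split over whether the result is less, equal or more cleavage. No one has established why.

Run westerns for both PA28 and LMP7 on all thirty clones, next to parental lysate, and pick by band loss. PA28β is a useful marker, but add PA28α because you targeted it too.

If you also want to use activity, first run replicate gradients on parental cells and a verified knockout of each kind. Add up the activity across the peak, divide by the parental total, and see whether the genotypes separate beyond the noise before choosing a cutoff. This check matters because the macrophage evidence is slim and your line may behave differently. In human myeloma cells, for example, reducing PA28α can lower lysate activity, but LMP7 and doubly 19S-capped proteasomes decline along with it.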